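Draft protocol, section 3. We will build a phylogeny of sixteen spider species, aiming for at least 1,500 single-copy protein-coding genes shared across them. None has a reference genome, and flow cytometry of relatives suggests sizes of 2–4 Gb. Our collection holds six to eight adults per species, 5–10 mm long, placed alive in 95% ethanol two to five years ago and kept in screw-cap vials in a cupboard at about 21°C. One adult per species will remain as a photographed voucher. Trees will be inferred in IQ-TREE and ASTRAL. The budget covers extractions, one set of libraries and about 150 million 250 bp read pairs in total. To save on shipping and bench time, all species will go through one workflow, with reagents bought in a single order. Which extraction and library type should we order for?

Years at room temperature would ordinarily point to DNA, but the sequencing budget constrains that choice. The reads total at most 75 Gb, or about 4.7 Gb per species, giving only 1.2 to 2.3 times coverage. That is too little to assemble 1,500 shared genes without references. Standard ultraconserved element capture tolerates degraded DNA, but spider panels target roughly one to two thousand short loci, some from the same gene, and recovery is incomplete. Custom exon capture could reach the target, but requires baits that are not budgeted and may perform unevenly across species.

Transcript sequencing would concentrate about nine million pairs per species on expressed sequence, including the housekeeping genes most likely to be shared. The question is whether RNA remains. Ethanol at 95% does more than preserve anatomy and DNA: it dehydrates tissue and precipitates RNA and proteins, suppressing both ribonucleases and hydrolysis without the crosslinking caused by formalin. These animals entered it alive, avoiding prior decay, and are small enough for reasonably quick penetration. Dilution by body water should be modest unless vials were crowded, and screw caps limit evaporation. Usable RNA is therefore plausible, although fragmentation is a substantial risk.

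Fragmentation mainly affects library choice. Poly(A) selection of broken transcripts would favor their untranslated 3′ ends, whereas random priming recovers coding fragments throughout. Ribosomal RNA must then be removed, and mammalian depletion probes may match poorly. Low yield is less troubling, since five to seven adults per species remain after vouchering.

The order should be for total RNA extraction by guanidinium and phenol lysis with DNase treatment, followed by stranded, random-primed RNA-seq libraries with spider-compatible ribosomal depletion. Confidence is moderate that this will reach 1,500 genes, and high that it will outperform shallow genome sequencing if the RNA is usable. Yield and fragment size should be measured before library construction, starting with the oldest specimens, so that further fragmentation can be shortened or omitted.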